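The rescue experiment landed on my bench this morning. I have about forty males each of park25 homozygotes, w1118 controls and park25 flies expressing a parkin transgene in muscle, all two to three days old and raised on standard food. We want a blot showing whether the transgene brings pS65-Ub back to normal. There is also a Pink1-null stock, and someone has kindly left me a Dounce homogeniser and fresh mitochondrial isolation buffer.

I can only see rescue if the unrescued mutant shows its full signal, which rules out that isolation buffer. Its pS65-Ub is on ballooned, disrupted mitochondria that seem to be lost during differential centrifugation, by a route nobody has established. All three lines could come out looking normal. Detergent therefore has to come before the first spin.

I will set up three tubes per genotype, each with ten intact males, 1.4 mm ceramic beads and 180 µL of ice-cold RIPA containing protease and phosphatase inhibitors. They get three 10-second beatings, chilled in between, and 10 minutes on ice. From a 5-minute spin at 21,000 × g I take 90 µL, and from a further 10-minute spin I take 50 µL. Then I load 30 µg in LDS buffer and quantify against total protein.

Pink1 nulls will define background, and w1118 fed 5 mM paraquat for three days will be my positive control. I expect a strong park25 lane, and will judge rescue by how far the transgene lowers it.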